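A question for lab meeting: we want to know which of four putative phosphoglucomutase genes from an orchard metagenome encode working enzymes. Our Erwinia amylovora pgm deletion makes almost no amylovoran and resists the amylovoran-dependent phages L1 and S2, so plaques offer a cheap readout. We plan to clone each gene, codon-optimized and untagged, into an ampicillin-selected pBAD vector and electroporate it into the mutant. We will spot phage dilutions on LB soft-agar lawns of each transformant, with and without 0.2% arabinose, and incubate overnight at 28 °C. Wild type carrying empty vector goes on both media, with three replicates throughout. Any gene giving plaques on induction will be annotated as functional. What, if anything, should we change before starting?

The readout is several steps removed from the enzyme. A candidate must make glucose-1-phosphate, that must feed amylovoran synthesis, and enough capsule must appear for the phages to infect. We would credit the gene whenever plaques appear with arabinose, so I need to consider what else the arabinose does.

It is also a sugar that I expect Erwinia to use, and LB offers little carbohydrate. Adding 0.2% could therefore increase the supply for capsule synthesis regardless of the insert. Arabinose enters through the pentose phosphate pathway, so it should not bypass the missing mutase as galactose could. But our mutant makes almost no amylovoran, which leaves room for a trickle, perhaps through a related phosphohexomutase. Better feeding might raise that trickle enough for plaques.

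Our present controls would not reveal this. Uninduced transformants lack both the expression and the sugar, while wild type with empty vector shows only that the phages work on each medium. If all four genes came up positive, we could not tell four enzymes from one medium effect.

The other worries seem smaller. Leaky expression might give plaques without induction, but that could still be real complementation. Ampicillin and vector burden are shared across the strains. Concentrated phage can clear a lawn without multiplying, but the dilution series will distinguish that from individual plaques. Untagged, codon-optimized genes are a sensible start, although poor folding could still leave a real enzyme negative, so failure would mean only that it did not complement.

I would go ahead with one addition, the pgm deletion carrying empty pBAD, plated with and without arabinose in the same three replicates. We should call a gene functional when it gives individual plaques at an efficiency clearly above that strain on the same arabinose medium. I think the added control will probably stay resistant, but that is only an expectation, and every positive call depends on it. With that control clean, I would be confident that a positive gene supplies phosphoglucomutase activity in the cell, even if its preferred substrate is something else.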